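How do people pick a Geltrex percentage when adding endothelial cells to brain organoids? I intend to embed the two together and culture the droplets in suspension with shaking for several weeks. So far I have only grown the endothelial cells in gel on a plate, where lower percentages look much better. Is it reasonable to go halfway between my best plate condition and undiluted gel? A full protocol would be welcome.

Plate images show what endothelial cells can build while confined to gel. Around an organoid, that confinement is temporary. The gel degrades, the tissue expands, and the cells arrive at its surface, connect and grow inward. Even a concentration that gives almost no connections on a plate can work.

Your plate also never tests transfer or shaking. At 60%, networks branch well but droplets break easily, while 95% gives wide, sparse, discontinuous vessels. Using the plate optimum or a compromise can leave you 20–40 percentage points too dilute. Start at 80%.

1. On day 8, suspend brain microvascular endothelial cells at 10 million per mL in cold endothelial medium.
2. On ice, combine 5 µL with 20 µL of Geltrex per organoid, giving 50,000 cells. Avoid doses of 500,000 or more, which deposit in layers, and seeding onto set gel, which gives less stable networks.
3. Embed on dimpled Parafilm, allow 30 minutes at 37°C, and rinse gently into anti-adherence-treated six-well plates.
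4. Feed endothelial and organoid media at 1:7, with 50 ng/mL VEGF. Use expansion medium for three days without shaking.
5. Change to the maturation mixture and shake at about 85 rpm, adjusted for your shaker. Replace medium every three to four days until day 40.
6. For your gel lot, run neighboring concentrations alongside, with real organoids, transfers and shaking, holding cells at 2,000 per µL of final mixture. Count intact droplets and follow their area. Measure CD31-positive coverage, junction density and free ends, and confirm ingrowth in sections.
7. Dilute further only if the organoids' networks are inadequate and the softer droplets survive.

Do run that check, because the evidence on concentration is narrow and breakage rates are unknown. Other lots, other matrices or supported static gels may behave differently. Seeing networks does not establish perfusion or a tight barrier, and inflammatory responses need separate validation.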